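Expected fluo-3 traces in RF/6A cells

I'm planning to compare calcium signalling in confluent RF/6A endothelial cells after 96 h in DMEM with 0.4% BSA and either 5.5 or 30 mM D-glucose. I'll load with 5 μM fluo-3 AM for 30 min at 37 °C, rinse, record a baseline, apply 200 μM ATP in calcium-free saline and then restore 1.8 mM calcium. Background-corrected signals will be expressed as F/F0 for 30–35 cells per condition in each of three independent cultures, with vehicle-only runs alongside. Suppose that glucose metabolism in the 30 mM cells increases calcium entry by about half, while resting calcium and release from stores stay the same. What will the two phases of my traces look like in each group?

Let's follow a cell through the experiment. When it first meets 30 mM glucose, the medium becomes about 25 mOsm stronger, roughly 8%. It shrinks slightly, regulates its volume within minutes, and then has four days to adapt. For osmolarity to change our prediction, that mild stimulus would need a lasting effect comparable to the 50% increase in entry. That is unlikely, and here we have taken the increase to come from metabolism. A mannitol group would document the distinction, but we needn't expect it to alter the answer.

Next the cell spends half an hour loading dye and is rinsed into saline. Could it forget its treatment? Free glucose equilibrates quickly, but changes in protein expression and modification built up over 96 h should largely outlast that wait. Keeping each group's glucose concentration through loading and recording also avoids a fresh osmotic step. Since resting calcium is equal, F0 provides a fair reference for both groups.

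Now ATP arrives. The cell releases stored calcium within seconds, pumps it out over a minute or two, and admits calcium when we restore it outside. Could fluo-3 hide the extra entry? Its dissociation constant is roughly 400 nM, so it would flatten the difference badly if both groups reached micromolar levels. Entry signals of a few hundred nanomolar are more likely. As a rough illustration, from a resting 100 nM, rises to 250 and 325 nM give F/F0 values of about 1.9 and 2.2, so the difference is compressed but visible.

We should therefore see overlapping baselines near 1 and essentially identical ATP transients that decay towards baseline. On calcium restoration, the 30 mM cells should rise faster and reach a higher peak or plateau, with the increment above baseline roughly 30–50% larger. Vehicle runs should show no ATP-like transient and little rise on restoration.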